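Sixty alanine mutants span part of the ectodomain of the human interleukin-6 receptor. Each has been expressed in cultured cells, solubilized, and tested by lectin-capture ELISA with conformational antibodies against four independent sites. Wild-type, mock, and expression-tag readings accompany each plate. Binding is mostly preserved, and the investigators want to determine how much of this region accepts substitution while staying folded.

Remeasure the mutants, passing ones included, by flow cytometry of fixed, permeabilized cells. The need follows from a simple model of the signal.

In the linear range, write S = B + kNf. Here B is mock background, k is detection gain, N is the amount of receptor sampled, and f is the fraction displaying the epitope. Subtracting background and dividing by wild type gives:

P = 100 × (S_mut − B)/(S_wt − B) = 100 × (N_mut/N_wt) × (f_mut/f_wt).

Gain cancels, but N and f belong to the preparation. If extraction alters epitope exposure, or lectin favors a well-folded subset of a mutant, normalization cannot undo it. These mechanisms are unproven, but they show why high P in lysate need not imply high P in membranes.

Therefore, obtain P in both preparations. Exclude mutants expressing below about 40% of wild type, and flag those with P below 50 for every conformational antibody. Replicated retention in both supports tolerance. Because cell staining has its own N and f, disagreements require independent evidence, such as surface delivery.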